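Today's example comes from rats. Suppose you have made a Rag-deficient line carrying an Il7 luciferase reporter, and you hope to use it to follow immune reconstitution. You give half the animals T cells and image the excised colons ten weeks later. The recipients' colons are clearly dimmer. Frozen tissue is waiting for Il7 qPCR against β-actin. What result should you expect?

The ratio could well rise. In lymphopenic mice, surplus IL-7 expands the epithelium that makes it. Restored T cells consume IL-7, shrinking that epithelium and apparently relieving receptor-dependent repression of Il7. Fewer producers give less light, but their loss largely cancels in qPCR because β-actin disappears with them. So count producers, and divide the fold change in light by their fold change. That per-cell estimate should move with Il7/β-actin. Results are mixed between mouse laboratories, and rats may differ, so check this in your own animals.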